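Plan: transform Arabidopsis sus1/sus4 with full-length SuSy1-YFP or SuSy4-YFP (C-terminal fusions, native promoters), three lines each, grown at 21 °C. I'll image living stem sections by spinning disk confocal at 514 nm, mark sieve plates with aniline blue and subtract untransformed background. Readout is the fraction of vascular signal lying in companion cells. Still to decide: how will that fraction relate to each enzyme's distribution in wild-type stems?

My first question is whether YFP could inactivate the enzymes. It could, and sus1/sus4 plants look essentially normal in ordinary conditions, so healthy transformants would not prove function. But I am measuring which cells contain the protein, and that depends mainly on the promoter, protein stability and movement between cells. An inactive fusion would mislead me only if it were also degraded or moved very differently in one cell type. I have no particular reason to expect that, and the mutant background leaves no native SuSy1 or SuSy4 to compete with it.

Could the tag trap a protein that normally passes into sieve elements? Free YFP can cross from companion cells, but sucrose synthase already has subunits of roughly 90 kDa and forms tetramers of roughly 370 kDa. The native enzyme should be largely retained too, so the extra mass is unlikely to shift much signal.

I also wonder about cutting, since damaged cells leak and these genes respond to low oxygen. New YFP needs transcription, translation and maturation, so promptly imaged sections should show the existing pool. Longitudinal views of intact cells below the cut face avoid leakage and let me distinguish companion cells from the neighbouring sieve elements. Aniline blue is barely excited at 514 nm, and the untransformed controls account for autofluorescence.

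I therefore expect the fraction to be a reasonable estimate of each enzyme's wild-type distribution, probably with most vascular signal in companion cells. Agreement among the three lines would argue against insertion effects. It reports where the protein is, and claims about activity would need a separate assay.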